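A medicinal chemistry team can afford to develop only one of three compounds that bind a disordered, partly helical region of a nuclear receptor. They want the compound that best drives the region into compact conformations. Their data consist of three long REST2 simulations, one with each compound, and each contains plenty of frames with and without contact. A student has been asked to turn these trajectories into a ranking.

**Question 1. Can each compound be scored by the drop in radius of gyration (Rg) from its unbound to its bound frames?**

No. Unbound frames can be more expanded than the ligand-free protein by something like 1 Å, even in apparently converged runs. This offset can supply the whole drop and may differ between compounds, scrambling the ranking. How widely it occurs is uncertain, so it must be checked here.

**Question 2. What should the score be?**

Run one ligand-free (apo) simulation with matching force field, box, temperature ladder and length. From the unscaled replicas, calculate Rg(bound) − Rg(apo) for each compound, using a heavy-atom contact cutoff of about 6 Å and blocking errors combined in quadrature. Compare each unbound set with apo to reveal any offset.

**Question 3. If every score is within error of zero, are the compounds equivalent?**

Not necessarily, because compact helical states can gain population at constant mean size. Map Rg against Sα, a smooth count of helical six-residue windows. Rank compounds by their gain over apo in the low-Rg, high-Sα population, provided the differences exceed error and survive changes to both thresholds. The ranking remains a prediction to test experimentally.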